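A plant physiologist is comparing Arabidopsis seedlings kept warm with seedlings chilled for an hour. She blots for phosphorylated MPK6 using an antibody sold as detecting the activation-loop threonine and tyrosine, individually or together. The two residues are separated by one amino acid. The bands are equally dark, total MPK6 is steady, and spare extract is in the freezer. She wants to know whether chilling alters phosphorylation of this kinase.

The band adds signals from singly and doubly phosphorylated MPK6. If these change S-fold and D-fold, and the single form supplies fraction f of baseline signal, the band changes by fS + (1 − f)D. Opposite movements can cancel, and one measurement cannot determine both.

The forms differ by 79.97 Da, however. Digest the extracts, keeping both sites and the epitope together, add equal heavy-isotope standards for each form, and capture with the same antibody. By mass spectrometry, calculate each form's endogenous/standard ratio, chilled over warm. Correct for total MPK6 and report both.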